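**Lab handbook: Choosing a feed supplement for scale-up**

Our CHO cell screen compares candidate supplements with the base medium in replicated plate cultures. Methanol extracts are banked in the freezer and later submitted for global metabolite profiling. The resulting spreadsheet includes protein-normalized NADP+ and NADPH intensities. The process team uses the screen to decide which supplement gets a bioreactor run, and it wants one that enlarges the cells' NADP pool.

Retest shortlisted supplements on fresh cells with a targeted, cofactor-preserving assay before booking a reactor. Supplements can change how these fragile compounds survive and ionize in an extract, so an apparent winner may actually lower the pool. Evidence on how common this is remains thin. Skip retesting only if the screening procedure was validated for both forms in comparable samples.

1. **Review neighboring metabolites.** Check precursors, pentose phosphate intermediates and products of NADP-dependent enzymes. Contradictions flag trouble, but agreement does not clear a candidate.

2. **Set up about five new cultures per condition.** Include base medium, parallel protein wells and spares. Banked extracts will not do, because their losses are permanent.

3. **Quench immediately after removing medium.** Use cold acetonitrile:methanol:water (40:40:20) with 0.1 M formic acid to stop enzymes. After about three minutes on ice, add roughly 9 µL of 15% ammonium bicarbonate per 100 µL, since lingering acid destroys NADPH. Take the most care here.

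4. **Spin cold and run targeted LC-MS the same day.** Prepare separate, fresh curves because the two forms respond differently. Labeled internal standards, ideally added with the solvent, track losses.

5. **Verify recovery in every condition.** Spike each form separately into the solvent for spare wells, calculate (spiked − unspiked) / amount added, and check for conversion. Recovery differences must be well below the benefit claimed, or they could explain it.

6. **Rank on (moles NADP+ + moles NADPH) / protein.** Show replicates, both forms, fold changes and confidence intervals so the team can judge close calls. Validated values overrule the screen, and discrepancies go in the report.

7. **Corroborate contested candidates.** Try withdrawing the supplement to see whether the effect reverses. If pentose phosphate activity is implicated, feed [1,2-13C]glucose overnight and measure lactate M+1/M+2, corrected for natural abundance. This approximates oxidative pathway flux relative to glycolysis, so it addresses NADPH production and cannot rank pool sizes.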